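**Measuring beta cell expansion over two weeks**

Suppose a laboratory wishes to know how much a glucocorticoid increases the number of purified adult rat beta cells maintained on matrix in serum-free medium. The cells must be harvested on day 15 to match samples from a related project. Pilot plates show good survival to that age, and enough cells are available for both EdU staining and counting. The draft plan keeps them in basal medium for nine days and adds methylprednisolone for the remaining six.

The harvest can stay on day 15, but the first dose should move to day 1, and certainly no later than day 3. Left untreated, these cells may become unresponsive to glucocorticoids by day 6 with no fall in viability. The draft could therefore make an active drug appear inert. Cells treated early and continuously, however, keep entering the cycle for about two weeks, so a late harvest is best reached by prolonging exposure.

Take a baseline live count on day 1 and add vehicle or 0.1–1 µM 6α-methylprednisolone. Replace medium and compound every third day, and include 10 µM EdU throughout days 12–15. At harvest, count whole parallel wells using Hoechst and propidium iodide. Express live counts relative to both baseline and vehicle, because DNA synthesis need not yield more cells. Expansion of around 1.5-fold is expected.

Support for this window is narrow, and its cause is unknown. Before applying it to other media, mitogens or species, compare early and delayed starts with equal exposure and labeling times.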